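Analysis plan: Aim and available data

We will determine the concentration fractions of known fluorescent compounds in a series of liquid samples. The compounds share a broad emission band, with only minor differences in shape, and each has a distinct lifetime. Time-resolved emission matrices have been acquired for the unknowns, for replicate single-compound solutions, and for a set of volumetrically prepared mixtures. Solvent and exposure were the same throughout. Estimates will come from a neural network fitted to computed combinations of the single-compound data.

We will rescale the decay at every wavelength to a common height and exclude low-signal wavelengths before any matrix reaches the network. A single factor per matrix would preserve the minor differences in band shape, which are easy to learn but may not carry over to real mixtures. The resulting bias can be large enough to make a compound appear absent.

**Preparation.** All decays will be background-subtracted and cropped from their peaks. We will start with a 10 ns window and bins of 100 ps and 1 nm, which suit lifetimes of 2–4 ns. Dividing each reference by its concentration will give P_k while preserving relative brightness.

**Training set.** We will generate M = Σ f_k P_k, with fractions f_k spanning every composition and with varied replicate combinations. Summation will precede channel scaling so that the labels remain true concentration fractions.

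**Channel selection.** We will fit lifetimes by wavelength and exclude the dim regions where replicates diverge widely, since rescaling would amplify their noise. This mask will then be frozen.

**Scaling.** Each matrix will receive its own smooth polynomial A(λ), fitted to its channel maxima. We will compute X(λ,t) = M(λ,t)/A(λ), confirm that the decays begin near 1, and flatten X for training or prediction. Computed and measured mixtures will pass through the same code.

**Validation.** Accuracy will be judged on the volumetric mixtures, because computed ones cannot reveal a mismatch with reality. We will run a whole-matrix-normalized model alongside and inspect both for missing components. Overlays of measured and computed spectra and per-channel lifetimes will show which features transfer. Brightness-corrected lifetime phasors will provide a second estimate.

**Limitations.** Support for this procedure is sparse and does not separate masking from scaling, so we will quote only our own measured error. Spectral information will be retained for any later compound set with clearly distinct spectra or similar lifetimes.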